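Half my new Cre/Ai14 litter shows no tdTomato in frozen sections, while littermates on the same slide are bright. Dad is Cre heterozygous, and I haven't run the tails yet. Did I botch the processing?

Probably not. A heterozygous father passes Cre to half his pups, so if mum is homozygous Ai14 and Cre negative, half bright and half dark is exactly what you'd expect. Without Cre, the stop cassette stays in place and there's no tdTomato to see. Bright littermates on the same slide also show that your mounting and imaging worked.

Run the tails for both Cre and Ai14, with a known positive, a wild type and a water control. Include an internal control band in the Cre reaction so that a failed PCR doesn't pass for a negative. Then match the results to your sections:

1. If the dark pups lack Cre and the bright ones carry it, all is well. This is by far the likeliest result, and the dark pups make good controls for autofluorescence and reporter leak.
2. If some dark pups have Cre but lack Ai14, mum is probably heterozygous for the reporter. That cross gives a quarter bright pups on average, though half is unremarkable in one litter. Homozygous Ai14 mothers will improve your yield.
3. If a dark pup carries both, repeat its PCR and check that the sections include the region where your Cre is active at that age. For a CreER line, check tamoxifen dosing too. Only then would I look at processing, particularly whether that animal was fixed like the others, since tdTomato leaks out of unfixed frozen sections. Recut it alongside a bright littermate, and try an anti-RFP stain if it's still dark.

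For future litters, you can often spot positive newborns with a fluorescence torch and filter glasses, provided the Cre is active in skin or another tissue visible from outside. Keep genotyping anyway, because some drivers recombine in the germline, giving pups that are red throughout even without inheriting Cre.

There's no need to change your protocol, and you can carry on with the bright animals while the PCR runs.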